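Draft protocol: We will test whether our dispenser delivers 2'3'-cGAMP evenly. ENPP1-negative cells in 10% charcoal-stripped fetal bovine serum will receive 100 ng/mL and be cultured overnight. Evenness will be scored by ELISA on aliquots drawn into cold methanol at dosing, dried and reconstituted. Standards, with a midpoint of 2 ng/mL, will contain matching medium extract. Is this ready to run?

Comments: Medium interfering with the ELISA is the obvious concern, but the matched standards cover it.

The serum is processed, and processed materials needn't retain their original activities. Stripped serum can lack ordinary serum's ability to hydrolyze cGAMP, leaving most of a dose intact overnight unless cells supply active ENPP1. Anyone expecting heavy loss would then underdilute the morning samples.

That error requires a measurement made after incubation. These aliquots are quenched at dosing, so overnight survival, though likely, cannot change the score. Proceed as drafted.

1. Dispense, mix and immediately sample into methanol.
2. Dry, restore the original volume and dilute 1:50.
3. Run the ELISA and calculate the coefficient of variation across wells.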